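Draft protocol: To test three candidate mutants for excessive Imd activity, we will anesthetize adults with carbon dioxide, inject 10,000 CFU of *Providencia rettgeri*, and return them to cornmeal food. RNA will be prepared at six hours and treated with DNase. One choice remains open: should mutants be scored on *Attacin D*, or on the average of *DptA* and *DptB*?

Comments: The design seeks an overshoot in a heavily stimulated system. Indicators that have run out of range conceal overshoots, and averaging them restores nothing. Both Diptericins are probably out of range here, so real hits could be discarded. At this dose and time they can entirely miss a lost Imd inhibitor that *AttD* detects. Experience differs among labs, so verify this locally.

1. Score on *AttD*, relative to infected wild type, and include unchallenged flies of every genotype.
2. Keep Diptericin only as an optional induction control, without requiring agreement.
3. Include a *pirk* mutant, which should exceed wild type. Otherwise, change transcript or lower the dose.
4. For any new stimulus, choose a transcript whose induction needs *Relish* but not *spätzle*. Dependence shifts, and Toll input can obscure repressors of Relish-only transcription.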